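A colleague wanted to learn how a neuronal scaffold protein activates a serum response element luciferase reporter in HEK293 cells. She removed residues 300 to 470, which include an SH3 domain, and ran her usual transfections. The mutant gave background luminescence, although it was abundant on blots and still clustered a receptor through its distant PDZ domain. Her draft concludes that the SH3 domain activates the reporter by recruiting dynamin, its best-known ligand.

The experiment shows that this mutant is inactive, and the draft should stop there for now. An excision this long can incapacitate a nearby segment that remains in the protein. Abundance and receptor clustering could both look normal if that happened, and further repeats would not expose it.

She should scan residues 300 to 470 and both flanks with contiguous deletions of 10 to 25 residues. Alongside these, she should test tagged, nested truncations, including some without the SH3 domain. Each plate needs its own controls for calculating (mutant − vector)/(wild type − vector).

Loss of signal from a small SH3 deletion would strengthen her assignment, though surface substitutions are safer within that compact fold. Loss confined to a flank, together with an active fragment carrying that flank but no SH3 domain, would overturn it.

Any essential stretch between domains then needs length-matched scrambled or unrelated replacements, assessed separately for luminescence and clustering. A function that tolerates replacement probably uses the stretch as a spacer.

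Dynamin merits testing if its binding site matches the finished map. Signaling that survives several mutations confirmed to prevent its binding would count against it.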